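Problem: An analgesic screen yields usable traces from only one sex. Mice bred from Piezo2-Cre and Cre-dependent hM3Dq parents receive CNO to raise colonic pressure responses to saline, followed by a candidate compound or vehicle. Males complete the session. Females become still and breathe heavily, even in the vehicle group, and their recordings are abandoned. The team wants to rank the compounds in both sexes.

Cause: CNO is activating hM3Dq throughout the Piezo2 lineage, which can be fatal in females. Lung afferents are suspected, though this is unproven.

Immediate action: Stop dosing these females and contact veterinary staff, because the distress can persist for hours. Do not try titration or spinal injection, as neither has yielded a safe, effective exposure.

Remedy: Start over with Piezo2-Cre animals free of the hM3Dq allele. Mix about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry with 20 µL of saline and place it at four points in the colonic muscle, keeping clear of lumen and vessels. After two months, compare baseline pressure with pressure one to two hours after 2 mg/kg intraperitoneal CNO. Watch the first females closely, since experience with this preparation is limited. Verify labeling in T13–L2 and L6 ganglia, with L4 negative.

Before screening resumes: Demonstrate sensitization separately in each sex, using males as the positive control. Properly labeled females may show none, leaving no induced hypersensitivity for a compound to reverse. In that case, choose another female model instead of adding CNO.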